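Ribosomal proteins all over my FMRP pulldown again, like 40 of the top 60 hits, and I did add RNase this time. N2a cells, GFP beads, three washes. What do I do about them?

I'd remove the ribosomes before the pulldown. FMRP really does associate with them, and RNase mostly cuts polysomes into individual ribosomes, which can stay attached. Heavy digestion can also make ribosomal material precipitate onto beads.

Lyse with 20 to 30 mM EDTA and no magnesium to split the subunits, digest, then spin at 20,000 g for 15 minutes after the RNase step. Bind for an hour, wash five times with 300 mM salt and 0.1% NP-40, and change tubes before the final detergent-free rinses. If they still dominate, pellet the ribosomes at about 200,000 g for one to two hours, checking how much FMRP you lose with them. If you lose too much, try RNase A digestion at 450 to 600 mM NaCl, with a no-RNase control at the same salt. Some compact mRNPs seem to shield their RNA until salt loosens them, though this may not apply to FMRP. Pilot these changes by blotting for GFP, RPS6, a large-subunit protein and FXR1 or FXR2 as a partner you want to keep.

Run GFP alone alongside. Similar ribosomal signal there means background, while enrichment with FMRP suggests association through the bait. Keep expression near endogenous levels too, since excess FMRP drives granule formation.

For the data you have, rank by enrichment over a GFP control if you ran one, ideally across three replicates, because abundance rankings favor ribosomal proteins. If known partners stand out, group the ribosomal hits and move on to the rest.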